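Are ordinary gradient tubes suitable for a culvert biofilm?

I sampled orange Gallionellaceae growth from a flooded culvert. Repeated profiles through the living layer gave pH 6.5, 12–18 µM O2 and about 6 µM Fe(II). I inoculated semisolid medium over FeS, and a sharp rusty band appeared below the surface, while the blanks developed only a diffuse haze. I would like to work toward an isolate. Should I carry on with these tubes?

Bands like yours form where Fe(II) diffusing up from the plug meets oxygen diffusing down, and the soft agarose holds the growing cells at that level. They typically experience a few tens of micromolar oxygen at most, and several micromolar Fe(II).

That is a poor match for mats living at roughly 60–150 µM O2 with abundant iron. Those call for liquid medium and an FeS-free shelf beside a slanted plug, so that sinking cells avoid the nearly anoxic FeS. Your population lives at 12–18 µM O2, however, which the semisolid band already provides. Carry on with your tubes.

Match the medium to the culvert's major ions and pH, and incubate in darkness at its temperature. Draw off the band, confirm Gallionellaceae by qPCR or sequencing, and run three or four dilution series to 10^-7, each from the most dilute positive tube. Keep including blanks. Agarose may feed heterotrophs, so check purity at the end, and compare your isolate's 16S sequence with the biofilm community to see which lineage you caught.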